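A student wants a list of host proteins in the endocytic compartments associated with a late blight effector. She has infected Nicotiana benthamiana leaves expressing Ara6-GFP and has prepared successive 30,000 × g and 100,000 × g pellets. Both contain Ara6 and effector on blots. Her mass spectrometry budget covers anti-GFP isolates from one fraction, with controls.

**Which fraction should supply her protein list?**

She should favour the 30,000 × g pellet. Effectors co-purify mainly from it, probably because it holds larger endosomes.

**Why not the usual small-vesicle pellet, which also contains both proteins?**

Sedimenting together does not establish association. Its effector may belong to unrelated vesicles, so her list could miss the loaded compartments.

**How should she confirm her choice?**

Because the evidence is only qualitative, she should capture both pellets separately without detergent, using equal tissue amounts, and compare total eluted effector and effector divided by captured Ara6.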